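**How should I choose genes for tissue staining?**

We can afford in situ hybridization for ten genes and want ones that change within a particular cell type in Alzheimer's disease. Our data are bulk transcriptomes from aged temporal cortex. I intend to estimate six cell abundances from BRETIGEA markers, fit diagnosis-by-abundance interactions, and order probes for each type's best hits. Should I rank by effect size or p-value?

Neither ranking helps if the abundance is unreliable. Expect to remove oligodendrocyte progenitors (OPCs), whose markers share so little signal that you could buy probes for meaningless interactions.

First get each type's median pairwise correlation across its top 100 markers. Around 0.1 is a warning, while 0.4 upward is generally workable. Then check whether estimates agree across 100 random selections of 50 markers from the leading 500 (OPCs: 25 from 250). Refit without types failing both checks, and prioritize hits that recur in another cohort, because most won't.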